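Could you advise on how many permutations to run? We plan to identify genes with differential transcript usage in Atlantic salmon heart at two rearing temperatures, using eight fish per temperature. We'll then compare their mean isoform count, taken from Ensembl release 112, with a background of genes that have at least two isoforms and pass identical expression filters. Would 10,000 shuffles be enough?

Usage tests can only select genes with several isoforms, but your background meets the same requirement, so that concern is covered.

Before choosing a number, consider whether the values being shuffled are all exact. A database with a maximum allowance per entry gives the same figure for everything at or beyond that allowance. Resampling cannot recover distinctions that were never stored.

Your usage genes may well be the more isoform-rich set, and so the more affected. Their excess would then be understated, however precisely you estimated its p-value.

The salmon annotation you're using tops out at ten transcripts per gene. A software limit is suspected, without confirmation, so regard those genes as having ten or more. Check the tail in the unfiltered file and report the proportion of each set at ten. Leave those genes out of both means, making clear that the means cover only the remainder, but retain them when testing transcript usage.

Ten thousand shuffles is ordinarily ample for a test at the 5% level. Budget for two such runs of a Wilcoxon test, permuting within expression strata: one dropping the tens, and one tying them in the highest category. If only one is significant, say that the finding hinges on those genes.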